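Whenever your control travels part of the way that your treatment goes, you measure only the rest of the journey.

Take cells infected with Chlamydia, which build up methyl marks on their histones. You change the medium to add a compound that might reduce those marks. But fresh medium itself partly suppresses them, possibly by resupplying the enzymes that erase them, and your compound has less left to reduce.

Or take mice whose muscle stem cells lose their cilia when you delete Ift88. Animals losing only one copy seem handy controls, yet they can already have fewer cilia and poorer muscle repair. The knockout then looks less severe. Both controls are mild treatments in disguise.

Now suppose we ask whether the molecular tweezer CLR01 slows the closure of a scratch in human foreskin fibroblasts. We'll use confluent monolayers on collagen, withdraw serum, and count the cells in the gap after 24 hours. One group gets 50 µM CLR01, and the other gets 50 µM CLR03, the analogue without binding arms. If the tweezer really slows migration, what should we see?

Ask whether this control, too, could do some of the treatment's work. Our counterpart to the refed dish and the one-copy mouse is the CLR03 well, and sick cells are unlikely to fill a gap efficiently. Expect a smaller difference than the true one, perhaps none, and a temptation to call the tweezer ineffective.

Why would they be sick? This you have to be told. After a day without serum, CLR03 lowers these cells' MTT viability above 16.7 µM, although CLR01 doesn't at 50. The exact onset is uncertain, so titrate both, with several doses between 15 and 50 µM, and count nuclei. Compare the pair at equal doses retaining 90% of vehicle viability, say 5 and 15 µM, and compare higher CLR01 doses with vehicle.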